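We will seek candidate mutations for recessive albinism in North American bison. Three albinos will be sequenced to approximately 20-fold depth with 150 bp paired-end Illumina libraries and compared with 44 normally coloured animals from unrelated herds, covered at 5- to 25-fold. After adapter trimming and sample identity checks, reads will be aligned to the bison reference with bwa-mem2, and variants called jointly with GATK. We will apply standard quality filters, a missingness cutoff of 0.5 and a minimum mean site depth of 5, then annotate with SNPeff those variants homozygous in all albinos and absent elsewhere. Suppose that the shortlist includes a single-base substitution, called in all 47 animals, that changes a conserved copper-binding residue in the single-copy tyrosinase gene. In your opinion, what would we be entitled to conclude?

Short-read alignment and GATK genotyping were developed largely on human data, and work best with diploid DNA, a closely matching reference and uniquely mappable sequence. An autosomal, single-copy bison gene aligned to a bison reference meets those conditions, and a single-base substitution is the easiest type of variant to call.

False genotypes nevertheless deserve consideration because the depth filters are permissive. At roughly 20 reads, the chance of sampling only the alternative allele from a true heterozygote is about one in a million, and the same error would be implausible across three animals. Mismapping is unlikely without a paralogue, and a systematic sequencing error should also appear in controls. At five reads, a heterozygous control would show no alternative allele about 3% of the time, so an occasional carrier could be missed. That would not contradict recessive inheritance. Only a normally coloured homozygote would do so, and such an animal is very unlikely to be called homozygous reference. The lenient missingness cutoff is irrelevant at a site called in all 47 animals.

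Shared ancestry is a more real limitation. The albinos may be related, and controls from other herds will not remove all their shared private variants, including those linked to the causal allele. The filtering pattern alone is therefore weak evidence. However, tyrosinase is essential for melanin synthesis, needs bound copper for catalysis, and causes recessive albinism in many mammals when inactivated. A harmless passenger altering precisely such a residue is much less likely than a causal change.

The substitution can be reported as a strong candidate and the probable cause of albinism in these three bison, most likely through loss of tyrosinase activity. It would not yet be functionally proven or shown to explain all bison albinism. Segregation in relatives and an assay of the mutant enzyme would strengthen the causal claim.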